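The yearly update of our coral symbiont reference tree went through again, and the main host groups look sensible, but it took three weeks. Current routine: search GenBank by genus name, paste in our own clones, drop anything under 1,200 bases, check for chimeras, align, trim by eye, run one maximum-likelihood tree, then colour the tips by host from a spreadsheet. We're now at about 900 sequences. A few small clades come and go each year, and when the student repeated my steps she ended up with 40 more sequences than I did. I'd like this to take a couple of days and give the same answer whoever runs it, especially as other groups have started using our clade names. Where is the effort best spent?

Put the effort into a fixed, versioned reference set and a script that adds to it. The 40 extra sequences most likely come from differences in search wording, date or filtering, so compare your two accession lists first. That will show which rules need writing down.

Keep one master table of accession versions, hosts, clades and reasons for exclusion, including your own clones. Each year, fetch only new records with a saved query and cutoff date, backed by BLAST searches with clade representatives, because genus searches miss sequences labelled as uncultured. Script the length filter, chimera check, MAFFT alignment and trimming, using trimAl or a fixed mask. Then run IQ-TREE with a fixed model, seed and 1,000 ultrafast bootstraps, and colour tips from the table with ggtree. Pin the software versions. Expect a week or two to set up, after which 900 sequences should run overnight.

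If this is Endozoicomonas, divergent 16S copies can split one symbiont across clades. Check whether each complete genome's copies cluster together. If not, type every sequence, including GenBank's, by the positions separating those copies, and analyse one type at a time.

Next, protect the names. The clades that come and go are probably weakly supported, so name only those with at least 95% ultrafast support that recur across about ten independent searches. When naming, also require them in parsimony and Bayesian trees, since methods can disagree widely. Anchor each name to reference accessions, never reuse one, and publish each release with a DOI and change log.

For routine additions, filter the same way and place sequences on the frozen tree with EPA-ng, rebuilding only when new lineages appear. Have your student reproduce the first release before you share it.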